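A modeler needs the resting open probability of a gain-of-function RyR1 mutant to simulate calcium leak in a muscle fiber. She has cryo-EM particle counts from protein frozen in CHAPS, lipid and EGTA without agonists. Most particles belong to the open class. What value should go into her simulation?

Particle counts reflect the solubilized sample. For two states, the open fraction is K/(1 + K), where approximately K = K₀ × m × d. Here K₀ is wild type's resting open-to-closed ratio, m is the mutation's effect, and d is the preparation's. Either factor alone can leave K small while together they push it above one. A mutant closed in bilayers can thus open in CHAPS while wild type stays closed.

Because d is unmeasured, she should use resting membrane recordings for the simulation. The counts support only a ranking against identically prepared wild type, which she can check in bilayers with 2 mM ATP at 40 nM free calcium.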